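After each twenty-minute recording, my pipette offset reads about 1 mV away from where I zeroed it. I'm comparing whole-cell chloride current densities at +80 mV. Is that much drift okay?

Yes, 1 mV over twenty minutes is normal, and I would keep those recordings without correcting them. With a roughly linear chloride current reversing near 0 mV, it changes the driving force at +80 mV by about 1.25%. If reversal is near -40 mV, the error is under 1%. Outward rectification can raise that somewhat, but it will still be far smaller than the usual variation in current density between cells.

Carry on zeroing in the bath just before sealing and noting the offset at the end. Choose an exclusion limit in advance, such as 3 mV, and apply it to every group. If the drift starts regularly exceeding that, rechloride the pipette wire and check the bath reference. If you change bath chloride during recordings, use a 3 M KCl agar bridge to keep the reference steady.

For your comparison, series resistance deserves more attention. A 2 nA current through 5 MΩ of uncompensated resistance loses 10 mV, and because the error grows with current, it tends to shrink real differences between groups. I would aim for access below 10 MΩ, compensate by 70 to 80% when currents reach the nanoamp range, and measure each cell at the same time after break-in or stimulation.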